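In flux balance analysis on lipid-free DMEM, Recon3D 3.01 makes no biomass once sinks and demands are closed, even with ample glucose and glutamine. Keeping the defaults hides the problem, because a triglyceride sink runs as a source. Your predicted growth then depends on lipid that the medium does not contain.

Growth fails because biomass lipids require generic acyl groups, called Rtotal, Rtotal2 and Rtotal3, which the model cannot make from its real acyl-CoAs. This blocks lysophosphatidic acid synthesis. Adding the missing route restores growth without any lipid supply.

The unpatched model grows if you allow triglyceride uptake, so represent that uptake explicitly when your medium or serum supplies triglyceride. The default source is also fine for test runs that do not represent a defined medium.

For other releases or derived models, first maximise biomass on your medium with sinks and demands closed and no expression limits. If the model grows, skip the patch. Otherwise, temporarily open only the triglyceride source. If growth returns, close it and try the patch first; if not, look for another missing nutrient or blocked precursor.

To make the repair:

1. Close sinks, demands and all uptake except medium components and oxygen.
2. Add the pooling reaction 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The equal proportions are an assumption, and the accuracy of the resulting lipid fluxes is not established.
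3. Add reversible reactions between the Rtotal, Rtotal2 and Rtotal3 forms so that they act as one pool.
4. Confirm that each donor can be made, including your chosen octadecadienoyl isomer, since one blocked donor disables the pool.
5. Confirm that the model grows on your medium and makes no ATP or carbon with all uptake closed.

Confirm growth before adding expression limits, because a zero value for SPTLC3 blocks the SERPT reaction and abolishes growth even after the repair. Also take care when comparing media. With only concentration-derived uptake limits, the patched model predicts about twice the growth in high-glucose as in low-glucose DMEM, whereas Huh7 and PLC cells grow similarly in both.

Before simulating lipid-free medium with Recon3D 3.01, close the sinks, pool the real acyl-CoAs into Rtotal-CoA and make the three Rtotal forms interconvertible.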